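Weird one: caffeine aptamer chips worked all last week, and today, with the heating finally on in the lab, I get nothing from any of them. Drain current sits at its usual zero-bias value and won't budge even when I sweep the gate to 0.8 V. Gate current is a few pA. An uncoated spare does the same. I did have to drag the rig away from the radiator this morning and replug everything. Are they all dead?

Probably not. My best bet is that the gate connection was left open or misplaced when you replugged. The uncoated spare clears the aptamer, and the usual drain current suggests the channels and source and drain wiring are fine. A few pA fits an open gate circuit, although a well-insulated device can also leak that little. A warmer room wouldn't abolish gating.

Assuming you gate through the liquid, check these in order:

1. The gate lead may be loose, broken or in the wrong socket. With the chip out, command 0.5 V and put a multimeter between the gate and source contacts at the holder. If the voltage is missing, work back towards the instrument, reseating or swapping cables and checking for force, sense or guard mix-ups.

2. The instrument may have reset when unplugged. If the voltage is missing at its own terminals, check that the output is enabled, in voltage mode, on the right channel and set to the correct front or rear terminals. Reload last week's settings if you saved them.

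3. The gate electrode may have lost contact with the liquid. If the voltage reaches it, check that it is immersed and that buffer covers the channel. Moving a reference electrode can lodge a bubble at the frit, and the radiator could have dried it out. Top it up, flick out bubbles and soak the tip in its filling solution, or swap it.

If that finds nothing, put a chlorided silver wire in fresh buffer on the uncoated spare, connect it directly with a known good lead and sweep again. If it's still flat, try the spare on another rig. Only then would I suspect electrical damage to the chips.

Once the spare responds, compare one aptamer chip with last week's transfer curve. Connect it with the outputs at zero, and let the rig and buffers reach the new room temperature before recalibrating, since both baseline and binding can shift.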